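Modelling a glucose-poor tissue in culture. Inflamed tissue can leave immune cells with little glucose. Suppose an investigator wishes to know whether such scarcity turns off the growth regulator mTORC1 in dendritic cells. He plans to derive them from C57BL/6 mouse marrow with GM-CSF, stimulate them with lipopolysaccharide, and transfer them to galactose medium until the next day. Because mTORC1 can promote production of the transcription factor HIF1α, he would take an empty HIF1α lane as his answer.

An empty lane would not establish that mTORC1 had stopped. In dendritic cells grown and stimulated this way, galactose blocks HIF1α accumulation while mTORC1 continues to signal. Low glucose also blocks HIF1α, but it additionally activates the energy sensor AMPK and shuts mTORC1 down. Scarcity must therefore be modelled by withholding glucose, and mTORC1 must be read from the phosphorylation of its downstream targets.

Stimulate the cells for 8 hours with 100 ng/ml lipopolysaccharide. Wash them into glucose-free RPMI supplemented with 10% dialysed serum, 1× MEM vitamins and 1× selenium/insulin/transferrin. Supply glucose as the sole sugar, at several concentrations descending from 10 mM to none.

Twenty hours later, verify that the cells are viable. Probe for phosphorylated S6K and S6, judging their decline against cells given the mTORC1 inhibitor rapamycin at 20 nM. Phosphorylated acetyl-CoA carboxylase reveals AMPK activation.

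Other cells, stimuli and intervals need not follow this pattern, and call for an initial comparison of glucose, galactose and no sugar. For the cultures described here, proceed directly to graded glucose.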